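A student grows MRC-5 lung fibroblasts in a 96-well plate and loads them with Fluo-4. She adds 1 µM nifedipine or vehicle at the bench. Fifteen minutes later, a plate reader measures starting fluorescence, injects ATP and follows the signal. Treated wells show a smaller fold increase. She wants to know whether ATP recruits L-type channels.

Does the smaller increase demonstrate channel block? No. Nifedipine itself may raise Ca²⁺, inflating starting fluorescence or draining stores. Evidence is limited, so she must check.

What should she test first? She should apply about 50 mM KCl, replacing equimolar NaCl, and then ATP. A response to ATP only makes L-type involvement unlikely.

How should she test the blocker? She should read two drug-free minutes, inject nifedipine or vehicle, and keep reading for five to ten minutes before ATP. A rise beyond vehicle and noise disqualifies nifedipine as her test.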